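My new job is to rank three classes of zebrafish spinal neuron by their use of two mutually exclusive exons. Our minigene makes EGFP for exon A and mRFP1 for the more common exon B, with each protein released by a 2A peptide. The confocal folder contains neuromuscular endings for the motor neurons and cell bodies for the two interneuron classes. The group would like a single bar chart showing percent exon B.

Only the motor neurons were measured at their endings, and that alone could put them first. Splicing is nuclear and the fluorophores are soluble, yet in larval fly motor neurons such reporters can favor the dominant exon more strongly in terminals than in somata. That evidence covers one gene. I'll predict the same direction in fish but test two-sided, and I have no conversion factor to borrow.

Above all, then, I need motor neuron somata, so that I can rank all three classes in the same compartment.

Next I need a second construct with the colors exchanged. Its upstream fluorophore must have no stop codons when read out of frame, which allows EGFP or mRFP1 but rules out TagRFP-T. I'll image somata and terminals of identified cells with both constructs, holding settings fixed and avoiding red aggregates.

Brightness isn't molecule number, so I'll calibrate each compartment separately. R1 is red/green when B is red, and R2 is green/red when B is green. The molar B:A reporter ratio is sqrt(R1 × R2). Red's relative detection efficiency is sqrt(R1/R2), which I should check is similar across classes.

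To see whether the endings really differ, I'll calculate D = log2[(terminal B/A)/(somatic B/A)] for each construct, with fish as replicates. An exon-linked shift keeps its sign after the swap, whereas a color artifact reverses it. The mean of the two D values estimates the color-independent shift, and half their difference estimates the color effect. Glow from neighboring somata or poor background subtraction could fool both constructs, so I'll also try sparser labeling and several background estimates.

The chart will be labeled as somatic reporter ratios. Accumulated fluorophore may not match native exon percentages, which need endogenous RNA measurements. Any terminal shift will also leave open both its cause and where the native isoforms sit.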